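Dear student,

A nitric oxide donor is supposed to reveal how neurons respond to that messenger. Snail neurons in a dish duly depolarize, while those left in their ganglia may hardly react. The ganglion produces nitric oxide itself, and has probably taken the response as far as it will go.

Or think of lung cancer cells rinsed after days in the inhibitor alectinib. Its target can remain silent the next morning, possibly because drug lingers inside, so another dose may seem less effective than it is. Both experimenters believe they are starting from zero when they aren't. That brings me to your project.

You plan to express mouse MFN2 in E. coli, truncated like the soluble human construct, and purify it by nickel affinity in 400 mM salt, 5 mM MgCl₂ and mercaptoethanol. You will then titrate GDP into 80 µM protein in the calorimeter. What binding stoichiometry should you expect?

Your protein will fold surrounded by the ligand you mean to offer it, and a titration counts only the capacity still unused. The bacterium is your ganglion, and purification is your possibly inadequate rinse. I suspect you will see well under one GDP per protein, and be tempted to blame misfolding. An inhibitor of synthesis, which helps in the snail, would be useless once the nucleotide is aboard.

Truncated human MFN2 purified your way retains host nucleotide and is mostly dimeric. I can't promise that the mouse protein does, so denature a little and look for GDP and GTP by ion-pair HPLC at 254 nm. If they appear, borrow the human procedure. Omit magnesium, use 1 M NaCl for lysis and the nickel column, and dialyse overnight in 800 mM. Save the 5 mM MgCl₂ and 150 mM KCl for gel filtration, and leave DTT out for calorimetry. Then repeat the HPLC, and make sure the emptied protein is a stable monomer before you titrate.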